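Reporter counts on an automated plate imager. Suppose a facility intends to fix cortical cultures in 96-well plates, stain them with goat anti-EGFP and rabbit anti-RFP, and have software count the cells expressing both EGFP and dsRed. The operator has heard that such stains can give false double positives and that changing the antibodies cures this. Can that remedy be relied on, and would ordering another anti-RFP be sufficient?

Change the antibody combination if it turns EGFP-only cells red, and test the replacement as a complete set. With one pairing of goat anti-EGFP and rabbit anti-RFP, cortical cells that carry EGFP alone stain for both reporters, and software that counts overlap will report co-expression that is not there. The dsRed cells remain red-only, so their clean appearance is no assurance.

A combination that does not cross-react removes the false labeling, leaving each population with its own color. Buying just a new anti-RFP is less of a sure thing. That antibody is the chief suspect, since it may recognize EGFP, but a cross-reacting secondary could survive the swap.

Many laboratories will need no change, as the fault does not affect all combinations. To find out, give EGFP-only and dsRed-only wells every primary and secondary antibody, and acquire them with the exposures intended for the experiment. Do the same for any replacement. The facility should run its plates with a set that leaves the EGFP-only wells free of red and detects the dsRed-only wells cleanly.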